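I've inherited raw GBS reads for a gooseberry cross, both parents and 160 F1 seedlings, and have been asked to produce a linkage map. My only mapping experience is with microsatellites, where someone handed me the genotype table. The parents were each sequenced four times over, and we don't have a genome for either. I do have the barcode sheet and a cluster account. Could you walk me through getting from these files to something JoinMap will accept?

Stacks 2 will take you from raw reads to a JoinMap file without a genome. Find out which enzymes were used, then demultiplex with process_radtags, using your barcodes and -c -q -r. Remove adapter contamination and trim to one length. Check that each parent's four replicates agree in a trial run, then concatenate them.

Make a tab-separated population map labelling each sample as parent or progeny. Run denovo_map.pl on the parents and a dozen seedlings, trying -M from 2 to 4 with -n equal to it, and use the value where shared polymorphic loci level off for the whole family. Then run populations with --map-type cp and --map-format joinmap.

If shared loci fall after concatenating the replicates, the cstacks step may be losing deep loci. See whether ustacks with -m 1 on the pooled, sample-labelled consensus sequences recovers more. If so, keep tags found in half the plants, collapse those at least 98% identical so split alleles don't hide SNPs, then align with Bowtie 2 and call with GATK.

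The JoinMap codes will look familiar from microsatellites: lmxll and nnxnp segregate from one parent, and hkxhk from both. Treat calls below about eight reads as missing, since undercalled heterozygotes inflate maps. Keep markers scored in 85 to 90% of seedlings, drop severely distorted ones (p below 0.001), and remove seedlings with many nonparental alleles.

Load the file as a CP population, exclude identical markers, and build each parental map first using regression mapping or maximum likelihood. Raise the grouping LOD from about 6 until you see eight stable groups, one per gooseberry chromosome. If low depth leaves too few markers, switch to Lep-MAP3, which works from genotype likelihoods.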